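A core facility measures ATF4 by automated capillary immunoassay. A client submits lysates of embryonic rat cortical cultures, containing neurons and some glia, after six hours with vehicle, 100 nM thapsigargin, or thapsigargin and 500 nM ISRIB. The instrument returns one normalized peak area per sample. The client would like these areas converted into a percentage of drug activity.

Each peak sums contributions from all cells. Suppose stress adds N units of neuronal ATF4 and G units of glial ATF4, and ISRIB removes fractions a and b of them. Then:

R = (stressed − drug-treated)/(stressed − vehicle) = (aN + bG)/(N + G).

Calling R drug activity assumes that a tracks ISRIB's action. Yet under these conditions, a can be near zero while neuronal translation partly recovers and b is large. When neurons dominate the signal, R is then small despite active drug, whichever instrument measures it.

Translation appears nowhere in the equation, so it needs its own measurement. At five hours, give sister cultures 50 µM homopropargylglycine for 30 minutes without methionine, including a cycloheximide control. Click-label them and apply the same ratio to MAP2-positive cells. Estimate a and b from nuclear ATF4 staining. Translational recovery with a small a indicates selective activity.

This separation has limited support and is not seen by every lab. Check it locally, confirming that the stock suppresses ATF4 in HEK293 cells and that 2 µM GSK2606414, a PERK inhibitor, does so in neurons.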